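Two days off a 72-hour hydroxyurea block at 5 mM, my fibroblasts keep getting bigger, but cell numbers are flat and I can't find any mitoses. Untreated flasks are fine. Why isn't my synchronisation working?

Your block is too long and probably too strong, and the cells have most likely become senescent. Over 72 hours, stalled replication forks collapse and the damage triggers a lasting p53 and p21 arrest. The cells keep growing without dividing, which explains their size. A successful release usually gives mitoses within about 8 to 12 hours, so I'd start again from your untreated flasks.

Two other possibilities are worth checking. The damage arrest may be slow to reverse, in which case division will resume over the next week. Less likely, residual drug is holding them, so wash three times with warm medium and refeed. To distinguish these, give 10 µM EdU for 24 hours after refeeding, and repeat five days later alongside senescence-associated beta-galactosidase staining. Prompt labelling suggests carryover, late labelling suggests slow recovery, and persistently negative EdU with blue cells supports senescence. Use subconfluent controls, because confluence can also give blue staining.

For the next attempt:

1. Use low-passage cells at 30 to 40% confluence.
2. Try 0.5, 1 and 2 mM freshly dissolved hydroxyurea for 16 to 18 hours.
3. Wash three times and release into warm complete medium.
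4. Collect at 0, 3, 6, 9, 12 and 24 hours for DNA content by flow cytometry, adding phospho-histone H3 if available. Keep the floating cells, since mitotic cells detach easily.
5. Choose the lowest dose that holds cells in G1 or early S and still allows numbers to rise after release.

For normal fibroblasts, 48 hours in 0.1 to 0.5% serum is often a better method. Restore 10% serum and expect S phase roughly 14 to 20 hours later. For tighter G1/S synchrony, release them from starvation into about 3 µM aphidicolin for 20 hours, then wash it out. If you're studying DNA damage, use 0.2 to 1 µM palbociclib for no more than 24 hours, which holds cells with intact Rb in G1 without stalling forks.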